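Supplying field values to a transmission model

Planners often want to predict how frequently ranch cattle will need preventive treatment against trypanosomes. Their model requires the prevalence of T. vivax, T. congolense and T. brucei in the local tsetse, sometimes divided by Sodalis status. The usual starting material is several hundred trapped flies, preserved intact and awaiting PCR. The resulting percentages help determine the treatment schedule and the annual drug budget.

Obtain these inputs by extracting each head together with its proboscis. Including the abdomen overstates infection, and hence predicted drug needs, because DNA from merely ingested trypanosomes reportedly survives there for up to eight days, against one day in heads. All four organisms are detectable in this one preparation, with T. brucei well above the frequency expected from gland dissection. The timings rest on limited evidence, so examine some paired abdomens. Head positivity only stands in for infection, and a model requiring mature infections also needs dissection data.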